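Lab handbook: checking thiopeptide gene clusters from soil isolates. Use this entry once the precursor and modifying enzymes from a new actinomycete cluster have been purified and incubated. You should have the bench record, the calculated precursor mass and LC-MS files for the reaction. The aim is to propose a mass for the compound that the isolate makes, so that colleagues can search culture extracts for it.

1. Check when the macrocyclase was added, because timing can change the product. If dehydration finished without it, provisionally subtract 18.011 Da for every serine left after azole formation, and consider threonines. Normally spared sites may simply be slow.
2. Extract one water either side of your prediction. With azoles preinstalled, lactazole comes out 18 Da light if the macrocyclase follows complete dehydration, but 18 Da heavy if it accompanies the dehydratase.
3. Compare both schedules with an all-at-once reaction before proposing a natural mass, because this pattern comes from one pathway.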